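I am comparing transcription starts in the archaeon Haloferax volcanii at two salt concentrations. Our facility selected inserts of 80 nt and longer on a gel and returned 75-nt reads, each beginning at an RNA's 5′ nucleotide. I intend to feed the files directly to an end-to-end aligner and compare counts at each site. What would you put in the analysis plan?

Trim the 3′ adapter before aligning, and compare conditions within insert-length classes. Gels let short inserts through, so direct alignment could cost you about half your reads, disproportionately from sites making short products.

Measure adapter frequency in each sample, preserve every 5′ base, and keep adapter-free reads too. Retry unmapped reads as ever shorter exact prefixes, down to about 15 nt. Count starts by strand in three groups: full-length, short with visible adapter, and otherwise rescued. Finally, verify that the mapping gain roughly equals the number of mappable adapter-bearing reads.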